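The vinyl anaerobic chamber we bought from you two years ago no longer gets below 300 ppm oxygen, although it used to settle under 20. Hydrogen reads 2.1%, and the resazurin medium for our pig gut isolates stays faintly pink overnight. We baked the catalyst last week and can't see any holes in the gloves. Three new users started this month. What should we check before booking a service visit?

Check hydrogen and airlock technique first, since 2.1% leaves little reserve and new users may be admitting air. Confirm that the cylinder contains 5% hydrogen mix, refresh the chamber to about 3%, verify the airlock settings and watch everyone do a transfer.

Then leave it unused overnight with the catalyst fan running. Recovery below 20 ppm implicates transfers. Sagging vinyl or rapidly falling hydrogen suggests a leak, so test cuffs, seams and door seals with a hydrogen sniffer or soapy water, and patch or reseat them. High oxygen with steady hydrogen suggests spent catalyst. Gut cultures can release hydrogen sulfide, whose damage baking may not reverse, so fit fresh catalyst and a sulfide scrubber.

Book service if that fails, keeping your isolates in anaerobic jars meanwhile.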